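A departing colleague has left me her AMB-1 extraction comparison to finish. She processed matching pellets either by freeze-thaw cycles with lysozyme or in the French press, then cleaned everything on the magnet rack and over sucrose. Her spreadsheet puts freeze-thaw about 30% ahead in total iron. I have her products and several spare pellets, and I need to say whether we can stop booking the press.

Normally I would rank the methods by iron, but that rewards a method for leaving bacteria whole. Those bacteria can get through both cleanup stages, bringing unreleased crystals plus the 55–75% or so of their iron that is not magnetite.

The spreadsheet lacks the number I need most, the unlysed fraction u. I will rerun both methods on spare pellets and count cells before and after with a permeant DNA dye.

Then I can estimate apparent over true yield as 1 + k × u / [f × (1 − u)], letting the magnetite share f run from 0.25 to 0.45 and relative cell recovery k from 0 to 1. Should freeze-thaw reach only 90% lysis, its reading could be as much as 45% high. A 30% lead would then prove nothing.

Since the formula is not a tested correction, I want direct evidence too. I will search her products widely by low-magnification electron microscopy, and see whether thorough disruption plus washing removes cells and more iron than washing alone. We keep the press until I have compared cell-free material.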